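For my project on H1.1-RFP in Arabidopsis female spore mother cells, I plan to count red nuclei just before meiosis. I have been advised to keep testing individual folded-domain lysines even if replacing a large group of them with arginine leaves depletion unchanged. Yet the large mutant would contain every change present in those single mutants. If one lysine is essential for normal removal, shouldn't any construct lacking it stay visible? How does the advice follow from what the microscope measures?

Start with the signal. A nucleus looks red when enough fusion has been made and too little has been removed for it to fall below detection. A dark nucleus tells you the net outcome, without identifying the route.

Your inference therefore needs an extra premise: the other substitutions must leave production and all other removal unchanged. For this protein in these cells, the inference fails. A large folded-domain block is depleted like wild type, while one of its substitutions alone gives persistence.

Why is unknown. The accumulated changes may destabilize the protein, lower expression until persistence is invisible, or open another removal route.

All three explanations depend on the accompanying substitutions, so leaving those out works under any of them. Rank lysines by ubiquitination evidence and mutate about six of the best. Split a stabilizing set into the suspected site alone and the rest.

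For your counts, put wild type, the block and its best single mutant side by side, score several independent lines blind when wild type is depleted, and pursue the single site that keeps nuclei red.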